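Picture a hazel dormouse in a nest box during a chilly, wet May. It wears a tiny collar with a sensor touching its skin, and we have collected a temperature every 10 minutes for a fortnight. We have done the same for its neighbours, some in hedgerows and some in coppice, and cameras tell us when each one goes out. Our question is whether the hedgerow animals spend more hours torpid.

Most of you would define normal using the temperature just before departure, or perhaps the commonest temperature. But skin can stay cold for days and may still read low at departure, so either choice can make torpor look normal. Instead, rank all of one animal's readings, find the 80th percentile, and put your cutoff three degrees Celsius beneath it. Now look at the trace. Is that percentile really warm? Unless over about a fifth of the readings are warm, you will still undercount. This recipe comes from bats, and confirming it would take core or metabolic measurements.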